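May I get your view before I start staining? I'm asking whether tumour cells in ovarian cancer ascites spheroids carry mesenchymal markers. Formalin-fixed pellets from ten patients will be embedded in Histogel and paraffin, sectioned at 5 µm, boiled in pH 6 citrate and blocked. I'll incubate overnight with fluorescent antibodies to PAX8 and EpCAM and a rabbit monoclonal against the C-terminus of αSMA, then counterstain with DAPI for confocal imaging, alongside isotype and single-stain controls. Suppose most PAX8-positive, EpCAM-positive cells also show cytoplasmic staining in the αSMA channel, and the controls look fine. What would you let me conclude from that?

The interpretation depends on what the αSMA antibody can distinguish. Actin isoforms differ mainly in their first few N-terminal residues, which is why the classic αSMA-specific antibodies target that end. Their C-termini are almost identical, so an antibody raised there has a substantial chance of also binding β- and γ-actin. Boiling in citrate unfolds proteins and exposes linear epitopes, and it cannot be relied on to hide those shared sequences.

Only modest cross-reactivity would be needed, because cytoplasmic actins are among the most abundant proteins in every carcinoma cell. The expected result would be cytoplasmic staining in most PAX8-positive, EpCAM-positive cells, exactly as supposed. An isotype control tests nonspecific immunoglobulin binding, and single stains test spectral spillover. Both would look fine if the antibody bound its epitope on the wrong actin. Selectivity is possible for a particular clone, but it needs direct evidence.

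The other materials are less worrying. Formalin can add autofluorescence and Histogel can hold some background, but either should appear in the isotype sections. Closely apposed fibroblasts or mesothelial cells could lend signal to tumour cells, although confocal imaging of 5 µm sections makes that an unlikely explanation for staining throughout most tumour cell bodies.

The result would support only that the tumour cells contain actin recognised by this antibody. It would not establish αSMA expression or a mesenchymal phenotype, and ordinary cytoplasmic actin is the likelier explanation. Before staining the patient series, substitute an N-terminal, isoform-specific antibody such as clone 1A4. Check it on identically processed tissue in which vascular smooth muscle should be positive while lymphocytes and ordinary epithelium remain negative. If tumour cell staining persists, ACTA2 in situ hybridisation and an independent marker such as vimentin or ZEB1 would support the mesenchymal interpretation.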